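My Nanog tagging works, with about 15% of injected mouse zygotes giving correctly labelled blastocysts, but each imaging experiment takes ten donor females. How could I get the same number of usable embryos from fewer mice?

The biggest saving would come from making a stable line. Homozygous tagged males mated to wild-type females give embryos that are all labelled, so about two donors would replace your ten, with no injection damage or mosaicism.

1. Transfer 80 to 100 injected embryos, which at your rate should give a few founders.
2. Sequence both junctions and check copy number in their offspring, then compare the signal with Nanog immunostaining.
3. Intercross and confirm that homozygotes are healthy and fertile, since tags can impair Nanog. If they aren't, heterozygous males still give 50% labelled embryos.

Allow nine to twelve months. Breeding uses mice too, so this pays off only if you have more than a handful of experiments left. Freeze sperm to keep the colony small.

In the meantime, or if your construct keeps changing, inject both blastomeres at the late two-cell stage, when the long G2 in mouse embryos favours knock-in. Start with 75 ng/µl Cas9-streptavidin mRNA, 50 ng/µl guide and 20 ng/µl biotinylated donor, alongside your current method, and score fully labelled embryos separately from mosaics. If yield is still short, try adding 100 ng/µl CasRx mRNA and three guides against Polq transcripts at 50 ng/µl each, to briefly suppress competing microhomology-mediated end joining. The gain varies by locus, so compare with control guides, counting usable blastocysts per injected embryo.

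You can also get two to three times as many oocytes by priming four-week-old C57BL/6 females with inhibin antiserum plus eCG. Use IVF, because mating fertilizes these large clutches poorly, and vitrify spare zygotes for the next experiment.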